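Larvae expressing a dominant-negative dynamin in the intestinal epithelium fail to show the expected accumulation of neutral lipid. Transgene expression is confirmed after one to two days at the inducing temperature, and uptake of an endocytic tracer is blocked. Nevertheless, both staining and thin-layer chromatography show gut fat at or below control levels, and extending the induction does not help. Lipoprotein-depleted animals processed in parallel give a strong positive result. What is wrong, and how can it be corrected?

The induction is most likely too long, so harvest at about 6 hours. Blocking dynamin stops lipid export quickly and droplets build up within 3 to 6 hours, but they are largely gone by 24. The reason is uncertain: prolonged blockade may also impair absorption or stop larvae feeding, so little lipid enters the gut and existing stores are used up. Lipoprotein depletion causes sustained retention, so that control validates the assays but not the timing.

Stage and diet may shift the window, so stain at 0, 3, 6, 9, 12 and 24 hours, and use the earliest point at which loading resembles the lipoprotein-depleted guts. Compare with driver-only larvae shifted alongside, choosing second or early third instars so that warming does not push them into wandering. Give dyed food for the last 30 minutes. Poor dye intake points to starvation, and an early rise in fat followed by a fall would confirm that the window was missed.

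If feeding is normal but no early rise appears, reduced absorption may be masking the export block. Feed a labelled fatty acid before induction, then chase on unlabelled food during the block. Retention of label relative to controls reveals an export defect independently of uptake.

If no healthy window exists, express the construct in clones and compare neighbouring cells in a normally feeding animal. Keep that induction short too, since lean cells after a long block do not show that export is independent of dynamin.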